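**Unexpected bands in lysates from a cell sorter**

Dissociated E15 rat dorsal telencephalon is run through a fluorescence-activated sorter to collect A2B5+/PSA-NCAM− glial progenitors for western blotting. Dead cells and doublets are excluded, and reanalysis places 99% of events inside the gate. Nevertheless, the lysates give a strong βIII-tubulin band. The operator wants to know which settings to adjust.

**Likely cause:** The instrument is working correctly. Close to 80% of cells with this phenotype in this tissue can be postmitotic neurons. Narrower gates, slower flow and repeat sorting all retain them while reporting excellent purity.

**Confirmation:** Immunostain freshly collected cells for βIII-tubulin and count the positives. Rely on your own count, because the expected proportion is thinly documented.

**Remedy:** Separate the cells by adhesion and survival, both of which favor progenitors under these conditions.

1. Transfer sorted cells to fibronectin/laminin in serum-free DMEM/F12 plus N2-type supplements and 10 ng/mL bFGF.
2. Incubate at 37°C for about a week, passaging twice and removing nonadherent cells.
3. Prepare lysates once a parallel well shows no positives in 300 cells, using equal culture times for all replicates.

**If neurons remain:** Check that nobody substituted PDGF-AA for bFGF, which spares neurons and nearly eliminates progenitors. If the medium is correct, try an additional passage.

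**Limitation:** The blots will describe culture-expanded progenitors, whose protein levels may differ from those in the embryo.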